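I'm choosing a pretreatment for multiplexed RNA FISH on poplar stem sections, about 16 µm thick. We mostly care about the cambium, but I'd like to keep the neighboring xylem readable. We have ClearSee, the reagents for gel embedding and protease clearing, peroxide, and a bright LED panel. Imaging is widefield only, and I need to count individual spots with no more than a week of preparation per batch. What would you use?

I'd use gel embedding and protease clearing, with an LED bleach before hybridization. Clearing removes much of the cytoplasmic background that hides spots in widefield, and the gel supports the fragile cambium. It won't remove lignin, so expect countable spots in developing xylem and rays, but some losses beside mature walls.

1. On day one, mount fixed sections on coated, gel-compatible coverslips, postfix in 4% formaldehyde for 15 minutes, and leave in cold 70% ethanol overnight.
2. On day two, bleach under the LEDs for 3 to 6 hours in ethanol, sealed and cool, then start hybridizing for 36 to 48 hours. Include an acrydite poly(dT) anchor so the RNA survives clearing.
3. On day four, wash and embed in 4% polyacrylamide.
4. Clear for one to two days at 37 °C in 2% SDS buffer with proteinase K at 1:100.
5. Wash thoroughly, add readouts, and image with a high-NA oil objective at 0.3 µm steps, then deconvolve.

Put your weakest targets in far-red and avoid green, where lignin is bright. Include a no-probe section and a housekeeping control in the first batch.

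ClearSee for two or three days is my fallback if sections detach during embedding, although it mainly helps with chlorophyll. Reserve peroxide for persistent browning, since it can damage RNA.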